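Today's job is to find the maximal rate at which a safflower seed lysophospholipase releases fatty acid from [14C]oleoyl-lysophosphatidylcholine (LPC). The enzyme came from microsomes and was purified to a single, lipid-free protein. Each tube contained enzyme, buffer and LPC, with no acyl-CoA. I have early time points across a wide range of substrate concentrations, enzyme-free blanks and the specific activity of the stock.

Hastily doubling my amounts for label dilution would overstate the rate twofold. That correction belongs to membranes given a dose matching their own LPC pool, a precaution taken because excess can hide transacylation. Membranes can also pass label from phosphatidylcholine into diacylglycerol. My enzyme is pure and lipid-free, so it brings no LPC pool or downstream enzymes, and a maximal rate calls for saturation. I will subtract blanks, divide fatty acid counts by the stock specific activity, and fit initial rates against concentration as usual, checking that they level off.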